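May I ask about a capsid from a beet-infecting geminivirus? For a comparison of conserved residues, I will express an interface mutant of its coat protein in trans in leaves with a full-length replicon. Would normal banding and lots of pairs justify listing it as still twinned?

No. In this setup, some begomovirus interface mutants band normally yet make pairs of isometric shells with no detectable geminates. Assume that your mutant's pairs could be either form.

Purify wild type in parallel, dialyse both peaks, stain with 2% uranyl acetate and score coded electron micrographs. Count a pair only when a straight line divides it across its full width. Expect some in wild type, then list your mutant as twinned only if it shows them too, giving its frequency beside the control's.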